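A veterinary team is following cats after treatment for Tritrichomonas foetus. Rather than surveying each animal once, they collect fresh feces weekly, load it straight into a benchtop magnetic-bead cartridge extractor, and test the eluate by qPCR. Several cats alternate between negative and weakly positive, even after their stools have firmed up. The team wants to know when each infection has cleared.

**1. Which change matters most?**
Wash 100 mg of feces in 1 mL of 2:1 chloroform:methanol under a hood, spin, discard the liquids, and extract the dried solids.

**2. Why?**
Directly extracted cat feces, even firm stools, can almost all inhibit PCR, mimicking clearance. Washing typically removes three to four cycles of delay.

**3. Won't parasite DNA wash away?**
It should mostly remain, because it dissolves poorly in this solvent. Evidence is limited, so confirm that known positives amplify at least as early, and keep checking negatives with spiked control DNA.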